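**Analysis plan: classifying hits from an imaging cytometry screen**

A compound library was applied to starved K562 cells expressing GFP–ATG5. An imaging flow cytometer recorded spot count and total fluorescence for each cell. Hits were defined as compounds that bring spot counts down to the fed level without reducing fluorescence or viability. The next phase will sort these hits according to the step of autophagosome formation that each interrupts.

All hits will initially be labeled "no detectable puncta." Spot detection depends on local contrast, so the instrument scores soluble ATG5 and ATG5 on numerous faint membranes alike. Unchanged total fluorescence cannot distinguish them either.

Classification will instead rest on bulk cultures treated at the screening dose and duration, alongside fed and starved vehicle controls. Cleared, detergent-free homogenates will be spun at 137,000 × g for 20 minutes. Input, supernatant and pellet will be probed for ATG12–ATG5 and WIPI2, with calnexin and GAPDH verifying separation. The association score will be pellet target/calnexin for the hit divided by pellet target/calnexin for starved vehicle. Lipidation of the ATG8 protein LC3 will be assayed separately and early, with and without bafilomycin A1.

Hits that lower association without lowering input will be classed as probable recruitment or retention inhibitors. Those that preserve or raise it but reduce LC3-II will be placed after binding, at or before lipidation. Those sparing both will be candidate assembly inhibitors. Flotation will check for aggregates, and no pellet result will be reported as phagophore localization.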